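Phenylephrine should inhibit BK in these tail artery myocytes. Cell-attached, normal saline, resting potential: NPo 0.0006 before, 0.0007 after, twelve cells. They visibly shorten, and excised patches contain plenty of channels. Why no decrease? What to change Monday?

Your baseline is too low to show a decrease. An NPo of 0.0006 is just 36 ms of open time per minute, so that difference is probably noise. Phenylephrine also raises calcium and depolarizes the cell, both of which could mask inhibition.

On Monday, hold calcium high with 1 µM ionomycin in saline containing 1.8 mM calcium. This provides activity to inhibit and should prevent a further rise (check by imaging). Removing calcium may disable the inhibitory signaling.

Record three minutes of stable plateau and five in 10 µM phenylephrine plus ionomycin, analyzing any early burst separately, with ionomycin-plus-vehicle controls. If openings stay sparse or unitary amplitude shifts, zero the membrane potential with a 140 mM potassium bath and depolarize the patch until NPo is around 0.1, starting at +40 mV (pipette at -40 mV).

If NPo still doesn't fall, use perforated patch in normal saline without ionomycin and record spontaneous transient outward currents at -30 mV, since phenylephrine may act by suppressing calcium sparks.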